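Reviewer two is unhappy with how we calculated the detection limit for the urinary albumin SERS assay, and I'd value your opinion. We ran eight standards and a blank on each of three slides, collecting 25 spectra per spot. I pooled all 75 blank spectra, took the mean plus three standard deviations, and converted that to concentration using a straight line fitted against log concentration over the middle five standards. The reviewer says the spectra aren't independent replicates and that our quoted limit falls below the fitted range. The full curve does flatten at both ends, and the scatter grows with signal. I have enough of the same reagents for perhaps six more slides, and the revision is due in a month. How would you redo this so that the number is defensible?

The reviewer is right on both counts, and six slides should fix it. Average each spot's 25 spectra into one value, which leaves you with three blanks so far. Then fit all standards with a four-parameter logistic, weighted by inverse variance, to handle the plateaus and growing scatter.

Refit the existing data first for a provisional limit. Run five slides over at least three days with fresh dilutions, keeping one spare. Each should carry the curve, four independently prepared blanks and four low samples at one to four times that limit, ideally in albumin-depleted urine. If you only have nine spots, use five standards, two blanks and two low samples, and acknowledge the smaller sample.

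Following the CLSI EP17 approach, set the limit of blank at the blank mean plus 1.645 SD. Add 1.645 times the low-sample SD, pooled within concentrations but including slide-to-slide variation, to get the detection limit. Calculate in signal units and convert through the curve, since some blanks will fall below its lower asymptote.

Check that standards bracket the result and about 95% of samples at that level exceed the limit of blank. Otherwise, quote the lowest tested concentration that does. Expect a higher number, and tell the reviewer plainly that it replaces the original.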